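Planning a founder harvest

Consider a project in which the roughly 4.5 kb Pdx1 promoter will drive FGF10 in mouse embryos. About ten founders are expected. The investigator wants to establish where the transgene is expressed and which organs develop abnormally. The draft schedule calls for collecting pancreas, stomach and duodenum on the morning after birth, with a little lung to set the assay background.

Both the date and the tissue list must change, because this construct is active in lung. Expect enlarged, malformed lungs in about half of founders, and deaths around birth. Lung cannot define background, and a small piece can mislead because sometimes only one lobe is affected.

Normal lung buds stain weakly and briefly for PDX1. FGF10 probably maintains these early progenitors and thereby keeps the transgene on, although the fragment might instead lack repressor elements. The procedure is the same in either case.

1. Collect at E14.5 or E18.5. Genotype the embryos and retain nontransgenic littermates.

2. Keep the entire lung of every founder with its pancreas, stomach and duodenum. An effect of frequency p appears at least once in n founders with probability 1 − (1 − p)^n, so five give about a 97% chance here.

3. At E18.5, inspect for enlarged lobes and widely spaced terminal branches.

4. Separate the lobes and process each under its own label. This is the main protection against a false negative.

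5. Confirm local production by transgene-specific RT-PCR, with no-RT controls, and by in situ hybridization. Protein staining alone cannot locate the source, because secreted FGF10 spreads.

6. Cut sections at several levels, since the strongest expression lies in single cells or small clusters.

7. To see overlap, co-stain for FGF10 and PDX1. Overlap cannot tell you whether expression was maintained or newly induced.

When scoring, resist using a healthy-looking transgenic lobe as an internal control. It may have been exposed earlier, even if no transgenic protein is now detectable. Enter lung in the protocol as an expected expression site, and judge each lobe against the matching lobe of a nontransgenic littermate.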